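Staining for S100B is meant to let you count astrocytes, the brain's support cells. At the midline of the mouse corpus callosum it does that well. Move sideways along the same tract, however, and many astrocytes lack the protein, so your count falls short.

A three-variant DNA test is meant to pick out livestock strains of Staphylococcus aureus CC398. It works for the lineage prevalent in Europe, but calls a distinct Chinese animal lineage human. Each tool earned its reputation in one population and overlooks members of the next.

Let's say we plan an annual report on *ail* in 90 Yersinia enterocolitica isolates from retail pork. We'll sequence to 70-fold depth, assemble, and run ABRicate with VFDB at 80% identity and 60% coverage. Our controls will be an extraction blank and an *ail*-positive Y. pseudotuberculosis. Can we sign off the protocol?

Ask where this search proves itself. The positive control is our midline, or our European farm, while the pork isolates belong to the population next door. Any that go unrecognised will make the meat look more reassuring than it should.

And this particular screen can lose every *ail* carrier in Y. enterocolitica, probably because its reference is too unlike their gene, while the control and other virulence genes show up normally. So amend the protocol. Add a known biotype 4 carrier at identical settings, annotate the assemblies with Bakta, and verify candidates against the species' own *ail*. Until then, enter any blank result as "carriage undetermined".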